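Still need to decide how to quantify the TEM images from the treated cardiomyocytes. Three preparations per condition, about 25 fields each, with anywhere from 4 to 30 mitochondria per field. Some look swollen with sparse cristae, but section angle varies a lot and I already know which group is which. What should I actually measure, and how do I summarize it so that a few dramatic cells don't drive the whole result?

Make cristae density your main measure, as cristae membrane length per mitochondrial area, with profile area and minimum Feret diameter for swelling. The minimum diameter is less sensitive to section angle. If tracing is too slow, a predefined 0 to 4 cristae score will do.

First have someone code and shuffle the images, then sample profiles with a grid, using fixed exclusion rules. If you originally chose fields because they looked striking, you need to reimage systematically while blinded.

Take medians per field, then per cell where identifiable, then per preparation, and compare groups with n = 3, plotting each preparation and the effect size. Reporting the fraction of abnormal mitochondria per cell as well will show any badly affected minority without letting it dominate.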